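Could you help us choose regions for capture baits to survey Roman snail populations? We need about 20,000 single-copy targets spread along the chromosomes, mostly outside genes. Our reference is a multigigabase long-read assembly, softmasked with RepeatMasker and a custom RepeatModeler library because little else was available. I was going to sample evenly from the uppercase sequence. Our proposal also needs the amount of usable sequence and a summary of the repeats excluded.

Sampling that uppercase sequence could put many baits in satellites and overstate your usable space. Your library mainly describes interspersed elements, while RepeatMasker's tandem search favors short motifs, so long arrays may still look like available targets.

1. Complete the mask before choosing anything. Hardmask interspersed repeats in a scratch copy and scan it using Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. Switch the maximum period to 2000 if a test chromosome gains appreciable coverage.

2. Merge these hits with RepeatMasker's in zero-based BED coordinates, and softmask the original reference with the result.

3. Report merged length over assembly length as the repeat fraction, itemizing the new tandem bases. Your candidate space could halve or barely change. Too few genomes have been examined to predict which.

4. Give excluded classes as ranges across your pipeline and HiTE, since labels can disagree despite matching interspersed totals.

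5. Choose targets from what remains, inspect self dot plots for periodicity, and align candidate baits to the whole assembly to reject those with multiple strong matches.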